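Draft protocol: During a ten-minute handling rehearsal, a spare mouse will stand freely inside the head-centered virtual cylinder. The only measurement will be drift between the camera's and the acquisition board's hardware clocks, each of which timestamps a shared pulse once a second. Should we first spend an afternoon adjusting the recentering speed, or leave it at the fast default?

Comments: The display follows an animal that can react to it, so each may keep the other moving. Fast recentering can startle a mouse, probably by mimicking looming, and its jerk moves the cylinder again. An acuity test would call for slower recentering, tuned on live mice.

Those bouts may well occur here too. However, the result comes entirely from two hardware clocks, which tick at the same rates whatever the mouse does. An afternoon of adjustment couldn't change it.

1. Leave recentering at the default.
2. Record both sets of timestamps for ten minutes.
3. Plot their difference against time, and report the slope as drift.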